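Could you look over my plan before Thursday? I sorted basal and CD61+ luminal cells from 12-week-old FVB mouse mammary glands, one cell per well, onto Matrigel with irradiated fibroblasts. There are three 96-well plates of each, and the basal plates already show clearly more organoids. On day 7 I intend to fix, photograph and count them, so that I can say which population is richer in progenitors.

Please keep those cultures alive. Luminal progenitors make smaller clones, and inspection can miss about half of them while catching most basal ones. That alone could produce your difference.

On Thursday, note which wells have organoids, then harvest every well separately, including all that look empty. Give each 5 mg/ml dispase for 60–90 minutes at 37°C, followed by 0.25% trypsin/EDTA for 3–4 minutes, and pipette to dissociate.

Transfer each harvest to adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Use 10 µM Y-27632 and 5% oxygen, or you will underdetect basal colony-forming cells. Plate everything from wells with little or nothing visible, and a recorded fraction of large clones.

Count epithelial colonies 6–7 days later. Frequency is the number of original wells yielding any colony divided by the number assayed. Each clone's output is its colony count divided by the fraction plated. Report frequency separately from the median and distribution of outputs, because your populations may have equally common progenitors that differ greatly in productivity.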